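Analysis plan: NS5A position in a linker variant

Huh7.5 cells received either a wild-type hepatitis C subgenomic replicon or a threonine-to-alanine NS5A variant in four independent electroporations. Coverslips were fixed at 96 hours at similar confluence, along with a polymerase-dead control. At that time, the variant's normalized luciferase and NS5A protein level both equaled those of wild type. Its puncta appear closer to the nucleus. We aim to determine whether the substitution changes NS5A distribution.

A viral protein's staining can change simply because the genome encoding it replicates less. An impaired variant therefore needs to be imaged in replicating cells beside unrelated mutants with equally reduced replication and protein. This variant, however, equals wild type on both measures at fixation. Wild type is already the matched comparator, so we will compare the two directly without additional mutants.

We will set the background threshold from the polymerase-dead sample and select positive cells at random. For every punctum, we will calculate the shortest distance to the nuclear outline. Each cell will contribute a median distance and, as a separate outcome, a punctum count. We will average these within each electroporation and report paired differences with confidence intervals.

A consistent shortening of distance will be read as an effect of the substitution on localization. Plasmid expression is unnecessary for this question, and either outcome from it would need confirmation in replicons anyway. Because localization findings vary among laboratories, we will check agreement across all four experiments and confine the conclusion to this system.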